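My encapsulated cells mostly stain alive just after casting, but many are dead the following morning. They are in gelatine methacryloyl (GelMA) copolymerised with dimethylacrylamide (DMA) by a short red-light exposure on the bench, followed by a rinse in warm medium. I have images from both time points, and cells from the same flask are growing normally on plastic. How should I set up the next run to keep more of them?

This pattern can arise when cells are injured during fabrication but take hours to die. A gel solidifies well before polymerisation finishes, so most of its DMA may still be free at rinsing. Warmth greatly increases that monomer's toxicity, and even fast handling leaves cells exposed while it diffuses out.

The key change is to stay at 4 °C from illumination through washing. Use no more than about 2% DMA, cool the ink until it is just pipettable, and add freshly harvested cells. Cure in chilled moulds at 4 °C. Then wash cold for ten minutes, once or twice, with about 3 mL per 50 µL gel. Renew the medium before warming.

Recheck your light dose by holding a cell-free gel at 37 °C for an hour, since one that has merely set from cold will melt. Fix the chilling time and measure stiffness, which precooling raises in some GelMA formulations.

The evidence is narrow, so stain alongside bench-cured controls on days 0, 1 and 7. A moderate early dip may still recover.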